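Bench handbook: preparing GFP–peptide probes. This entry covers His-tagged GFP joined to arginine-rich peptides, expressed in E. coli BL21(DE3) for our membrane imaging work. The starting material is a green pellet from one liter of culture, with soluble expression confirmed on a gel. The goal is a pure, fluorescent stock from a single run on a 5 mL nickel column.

1. Disrupt cells in 40 mM Tris pH 8.0, 500 mM NaCl, adding EDTA-free protease inhibitors because EDTA strips nickel.
2. **Add 2% sarkosyl to the uncentrifuged lysate, 1 volume per 9, and stir gently for 15–18 hours at room temperature.** These probes otherwise tend to bind weakly, possibly through tag masking, which nuclease and fast handling may not fix.
3. Remove debris at 15,000 × g for 45 minutes at 4°C, then filter (0.45 µm, followed by 0.22 µm) to protect the column.
4. Load and wash with Tris–salt buffer to clear unbound proteins. Release the probe with a linear gradient ending at 500 mM imidazole and **0.2% sarkosyl**.
5. Dialyze against 166 mM sodium bicarbonate pH 8.0. Sarkosyl generally leaves the fold intact but alters conformation slightly while present.
6. Measure brightness per mole and dynamic light scattering, since imaging needs fluorescent, unaggregated stock.
7. For each new probe, process an untreated portion and blot the flow-throughs and washes. The evidence base is narrow, so confirm the benefit.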